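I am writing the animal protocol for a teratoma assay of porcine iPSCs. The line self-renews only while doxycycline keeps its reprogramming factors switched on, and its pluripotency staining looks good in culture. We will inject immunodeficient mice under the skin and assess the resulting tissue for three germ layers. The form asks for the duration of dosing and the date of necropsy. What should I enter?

Enter a size trigger instead of fixed dates. Give doxycycline water at 2 mg/mL from injection until the mass is almost 10 mm across, subject to humane endpoints. That may take seven weeks. Schedule necropsy seven days after dosing ends, bringing it forward if daily measurements show half the starting diameter or 5 mm. Even a well-established graft can regress quickly without induction, so prolonged withdrawal risks a false negative, whereas donor cells can already stain for all three germ layers after a week. Support for these intervals is slim, so request room to adjust them.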